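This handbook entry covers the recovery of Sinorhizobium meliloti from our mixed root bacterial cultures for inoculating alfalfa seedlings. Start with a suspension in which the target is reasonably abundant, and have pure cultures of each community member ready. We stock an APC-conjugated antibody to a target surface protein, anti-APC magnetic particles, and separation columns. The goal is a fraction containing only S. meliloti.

Step 4 matters most. Bacteria attached to the target travel with it onto the magnet, so a specific antibody and a well-rinsed column can still deliver a mixed inoculum.

1. Incubate the cells with antibody at room temperature for 15 minutes. Wash for 5 minutes at 13,000 × g to remove unbound antibody.
2. Suspend in 100 µL PBS containing 2 mM EDTA and 3% heat-inactivated fetal bovine serum. Mix in 10 µL particles and allow 15 minutes at 4 °C for them to bind the label.
3. Wash with separation buffer, repeat the spin, and draw off all the liquid, because serum blocks trypsin activity.
4. Add about 500 µL of 0.25% trypsin-EDTA, resuspend, and hold at 37 °C for 15 minutes. This can release adhering species, apparently by cleaving surface proteins, while leaving the target fluorescent and capturable.
5. Pass the suspension through a conditioned column on the magnet and follow with three buffer washes to carry off released cells. Retain the flow-through so that losses can be traced.
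6. Take the column off the magnet to free the target, and collect it in 500 µL buffer.

The digestion has support from only one Lactobacillus strain and one antibody, and it is untested for rare targets. Complete these checks before using it on plants.

7. Process halves of one labelled sample with and without enzyme, and examine bound and unbound fractions by cytometry. Use the pure cultures for gating, since non-target cells may stain faintly.
8. Accept the treatment if dark events in the eluate decrease and target yield holds. If yield decreases, digest more briefly, as this antigen may be sensitive. Verify surface fluorescence by microscopy.
9. Plate and sequence the eluate. This confirms viability and reveals species hidden within fluorescent clumps.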